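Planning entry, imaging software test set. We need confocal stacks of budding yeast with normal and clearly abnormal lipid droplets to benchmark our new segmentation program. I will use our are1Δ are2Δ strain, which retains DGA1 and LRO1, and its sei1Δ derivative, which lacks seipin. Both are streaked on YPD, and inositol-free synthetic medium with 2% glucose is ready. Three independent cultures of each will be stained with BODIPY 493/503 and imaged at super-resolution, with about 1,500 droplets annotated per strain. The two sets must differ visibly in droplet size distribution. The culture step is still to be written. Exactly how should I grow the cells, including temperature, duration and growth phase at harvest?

The recorded quantity is the size of BODIPY-stained objects, and the requirement is two visibly different distributions. This depends on the cells storing enough neutral lipid, on seipin loss changing how that lipid is packaged, and on the difference being optically resolvable.

Deleting ARE1 and ARE2 removes sterol ester synthesis, but Dga1 and Lro1 still make triacylglycerol. Both strains can therefore form droplets, and seipin remains relevant to their assembly. The background does make growth phase important, because triacylglycerol stores are modest during rapid growth and rise as glucose runs out. An exponential harvest would give sparse, small droplets, whereas a harvest after growth has slowed gives ample material. Several days of starvation would add lipid consumption and vacuolar uptake without benefit.

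Seipin mutants can contain either clusters of small droplets or a few supersized ones. Inositol favors the clusters, which could merge in an image and blur the size comparison. The prepared inositol-free medium favors supersized droplets, often above a micrometer across and readily distinguished from normal ones. Inositol carried over from YPD is diluted to insignificance by a preculture and a second passage in this medium. Neither genotype is expected to require inositol, and neither calls for an unusual temperature.

Some small droplets will persist in the mutant, but 1,500 annotations across three cultures are ample to show the large-diameter tail. A clear difference is very likely under ordinary conditions.

Inoculate three separate colonies per strain into 5 mL each of the inositol-free medium with 2% glucose, and grow overnight at 30°C and 220 rpm. Dilute to an OD600 of 0.1 in 10 mL of the same medium in 50 mL flasks. Shake at 30°C for 24 hours, harvest in early stationary phase, after exponential growth has ended, and stain and image immediately.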